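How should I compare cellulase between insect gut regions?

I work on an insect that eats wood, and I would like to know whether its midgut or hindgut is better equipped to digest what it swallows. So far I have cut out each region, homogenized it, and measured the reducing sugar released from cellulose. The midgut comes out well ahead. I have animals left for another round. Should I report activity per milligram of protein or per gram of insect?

Best answer: Grinding whole segments is customary, but it counts wall enzymes that probably never touch the wood, which the midgut holds inside its peritrophic membrane. Most midgut activity can belong to the wall while hindgut activity is mostly luminal, so your ranking could be backward. Neither denominator fixes that.

Weigh your remaining insects and assay contents and walls separately. Slit each segment, including any peritrophic membrane, in about 100 µL of cold buffer at its luminal pH. Rinse without scraping, and put the fluid and all particles in one tube and the wall in another. Only then sonicate and spin (20,000 × g, 10 minutes, 4°C). Assay both the supernatant and a mild detergent extract of the pellet at the region's pH, with blanks.

For each extract, multiply µmol sugar per minute by extract volume over assayed volume, and divide by body mass. Sum the extracts and any hindgut compartments, then compare luminal totals.

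Evidence for reversed rankings is thin, so check each region's luminal share. If the shares are similar, your original ranking will do.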